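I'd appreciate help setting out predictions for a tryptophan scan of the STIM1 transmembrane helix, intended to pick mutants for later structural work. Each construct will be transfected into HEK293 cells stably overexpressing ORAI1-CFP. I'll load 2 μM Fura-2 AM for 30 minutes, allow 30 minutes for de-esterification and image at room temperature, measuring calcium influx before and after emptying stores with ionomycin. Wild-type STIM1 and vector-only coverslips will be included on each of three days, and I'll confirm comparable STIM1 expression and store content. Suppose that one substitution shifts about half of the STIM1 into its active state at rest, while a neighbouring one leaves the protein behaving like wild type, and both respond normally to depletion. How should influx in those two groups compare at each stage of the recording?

Influx through ORAI1 follows the amount of STIM1 in its active state. With stores full, wild-type STIM1 is almost entirely off, whereas half of your activating mutant can already bind and open channels. Could the extra ORAI1 create that resting signal? It will enlarge the response, but ORAI1 still needs active STIM1 to open, and every group shares the same cell line. With STIM1 expression and store content matched, it will not make the wild-type-like neighbour look activated.

Ionomycin then switches on the remaining STIM1. The activating mutant has less left to recruit, although its resting signal need not be exactly half its maximum, because channel gating and the Fura-2 ratio are both nonlinear.

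Before depletion, expect raised resting calcium and clear influx on calcium addition with the activating mutant, while its neighbour stays near wild type and vector. Store release in calcium-free solution should be similar. After depletion, both should show large, comparable influx, like wild type and well above vector, with the activating mutant showing the smaller increase over its resting influx.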